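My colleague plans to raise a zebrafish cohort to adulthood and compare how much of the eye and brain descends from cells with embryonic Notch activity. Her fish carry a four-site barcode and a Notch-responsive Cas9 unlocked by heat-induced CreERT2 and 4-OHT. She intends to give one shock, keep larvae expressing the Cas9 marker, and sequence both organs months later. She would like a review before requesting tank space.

She should change the induction. One shock edits only around a fifth of mappable brain barcodes, so she would spend months raising fish with badly incomplete records. Three widely spaced shocks look much the same on a gel.

She should give 35 minutes at 37°C at 8 hours, followed by overnight 10 µM 4-OHT at 28.5°C. At 24 hours, barcode carriers go singly into PCR tubes with 100 µl of that solution for 16 cycles, each 25 minutes at 37°C and 45 at 28.5°C, with new drug after the fourth. After four more hours in dishes of drug at 28.5°C, she can raise the marker-positive fish.

Is this sure to work? She can rely on much more brain editing, around four-fifths, along with larger deletions, and edited fish can reach adulthood. That figure is for brain, so it is no forecast for the eye. Loss rates during cycling or in Cas9-expressing fish aren't established, so she should count losses from the first day. I recommend requesting the tanks and filling them with fully cycled fish.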